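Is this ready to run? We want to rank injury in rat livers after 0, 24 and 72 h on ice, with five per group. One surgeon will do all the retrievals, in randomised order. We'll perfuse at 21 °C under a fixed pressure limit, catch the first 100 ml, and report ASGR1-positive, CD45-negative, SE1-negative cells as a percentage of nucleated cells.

Best answer: People will ask about handling damage, but one surgeon working in random order shouldn't favour any group. Look instead at your assumption that whatever is injured washes out immediately, in countable form. When release continues for hours, the first portion reflects how soon intact cells escape as well as how much harm was done, and those needn't rise together.

For the hepatocytes you're gating, they don't. Expect a large share in the first effluent at 24 h, but only about an eighth as much at 72 h. The cells may lyse in storage or need sustained flow to come free; nobody has established why. Your graph would suggest that three days on ice is gentler than one.

Since the most injured livers release whole hepatocytes later, replace that sample with the perfusate accumulated over the entire recirculation. Run the first 100 ml off separately, circulate about 400 ml for three hours, and take the mixed fluid before adding anything fresh. Concentrate at 200 g and stain within an hour, keeping your present gates. Then confirm that the share climbs with aspartate aminotransferase and drops with bile output and oxygen uptake.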